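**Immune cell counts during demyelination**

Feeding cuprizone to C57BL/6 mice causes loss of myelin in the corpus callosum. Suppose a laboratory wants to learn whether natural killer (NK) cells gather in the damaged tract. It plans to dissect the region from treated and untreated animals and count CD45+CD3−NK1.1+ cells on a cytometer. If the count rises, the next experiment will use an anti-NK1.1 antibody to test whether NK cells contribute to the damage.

A demyelinating tract is crowded with reactive microglia, and nothing in this gate excludes them. In the spinal cord of symptomatic SOD1-G93A mice, microglia and F4/80+ myeloid cells can bear NK1.1, with raised microglial Klrb1c suggesting that the protein is really made. Neither an isotype control nor a higher count therefore proves lymphoid identity. Support comes from one ALS model and published findings conflict, so the possibility must be tested in cuprizone tissue.

Begin by plotting CD45 against CX3CR1. Set aside the CX3CR1+ microglia (intermediate CD45) and macrophages (high CD45), together with any other F4/80+ events. Among the remaining CD45-high cells, accept as NK cells those that are CD3−NK1.1+NKp46+CD49b+, whether or not they express CD11b.

Next, read NK1.1 in each myeloid population against that population's background. Multiply the positive fraction by the population size to obtain its contribution, and sort positive cells to measure Klrb1c.

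Claim recruitment only if the rise survives myeloid exclusion and is visible with NKp46 in sections. Settle this before depletion, since the antibody might also act on NK1.1+ myeloid cells.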